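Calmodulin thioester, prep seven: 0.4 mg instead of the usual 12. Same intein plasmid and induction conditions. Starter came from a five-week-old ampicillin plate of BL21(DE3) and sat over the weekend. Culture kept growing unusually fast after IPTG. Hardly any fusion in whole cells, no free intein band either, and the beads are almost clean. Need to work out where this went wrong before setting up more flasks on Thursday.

Your culture was most likely taken over by cells that had lost the plasmid. An old plate and a weekend starter let beta-lactamase destroy the ampicillin, and fast growth after IPTG fits. With neither fusion nor free intein in the cells, the failure came before purification.

To be ready for Thursday:

1. Transform fresh BL21(DE3) with verified plasmid by Tuesday, plating on 100 µg/mL carbenicillin, which is more stable than ampicillin.
2. On Wednesday evening, grow one colony at 30 °C with antibiotic and 0.5% glucose to limit leaky expression.
3. On Thursday, pellet the starter and resuspend it in fresh medium to remove beta-lactamase. Dilute 1:100 with fresh antibiotic and induce as usual.
4. Check uninduced and induced cells on a gel before committing resin.

If any failed culture or starter remains, plate equal dilutions with and without ampicillin. Far fewer colonies on ampicillin confirms plasmid loss. Similar counts suggest a nonexpressing host mutant, which retransformation also fixes, or bad IPTG, so make a fresh stock anyway.

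Should fresh transformants also fail, sequence the plasmid and go back to the DNA used for a good prep. Once expression returns, freeze a glycerol stock from a young, uninduced culture and streak from it each time.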